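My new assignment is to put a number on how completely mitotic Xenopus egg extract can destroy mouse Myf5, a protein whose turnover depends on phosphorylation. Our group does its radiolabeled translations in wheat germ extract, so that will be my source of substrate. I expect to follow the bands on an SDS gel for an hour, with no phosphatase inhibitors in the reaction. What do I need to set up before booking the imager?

First I should split one translation into untreated, phosphatase-treated and mock portions. Myf5 made in reticulocyte lysate arrives phosphorylated, and mitotic egg extract degrades it less completely unless it is dephosphorylated beforehand. I can't assume that wheat germ protein behaves that way, but if it does, an untreated sample alone would make my number too small.

The treated portion gets agarose-bound alkaline phosphatase for 30 minutes at 37°C, enough to collapse it to its fastest band. The mock gets plain beads under identical conditions. I'll desalt all three on spin columns in 20 mM Tris-HCl, pH 7.5, and add 2 µL of each to 18 µL of one extract at 25°C.

Over the hour, I'll divide the sum of all Myf5 bands by the starting sum. I'll look for differences in either direction, in both rate and final level, and then repeat.

If everything matches, I'll use untreated protein. A mock that differs becomes my reference for the phosphatase effect. If phosphatase alone changes the outcome, I'll hand over both treated and untreated numbers.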